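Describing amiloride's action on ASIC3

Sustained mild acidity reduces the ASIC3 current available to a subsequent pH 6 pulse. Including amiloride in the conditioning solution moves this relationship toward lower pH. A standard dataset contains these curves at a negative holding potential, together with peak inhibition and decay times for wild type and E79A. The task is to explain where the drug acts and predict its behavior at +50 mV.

Amiloride's steady-state desensitization shift is almost lost at positive voltage, where the cation blocks the pore less effectively, yet its other gating effects endure. Assuming a constant shift can therefore exaggerate it roughly fivefold.

Measure each effect at both potentials in matched solutions. At +50 mV, anticipate about 0.1 pH units, sample every 0.05–0.1 units around the control midpoint, and compare control-minus-drug midpoints across voltages. A shrinking shift supports, without proving, a pore contribution. Its absence in E79A cannot establish extracellular binding, because that mutation alters desensitization by itself.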